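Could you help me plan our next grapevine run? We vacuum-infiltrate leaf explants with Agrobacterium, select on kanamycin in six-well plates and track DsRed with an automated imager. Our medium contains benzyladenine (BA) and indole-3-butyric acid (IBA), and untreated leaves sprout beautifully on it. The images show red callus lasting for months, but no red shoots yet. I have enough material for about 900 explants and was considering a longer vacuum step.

Spend those explants comparing auxins after inoculation, under kanamycin. Lasting red callus shows that delivery works, but selected cells may need different hormones, and more IBA may not help. With 2.5 mg/L BA, try indole-3-acetic acid at 0.3, 0.4 and 0.5 mg/L, plus a small group on your present recipe. Favor 0.4, although that peak is weakly established and may shift with cultivar. Spread treatments across plates and infiltration days, and leave the hormones unchanged from preculture until shoots develop. Choose by independent red shoots per infiltrated explant, then repeat the winner.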